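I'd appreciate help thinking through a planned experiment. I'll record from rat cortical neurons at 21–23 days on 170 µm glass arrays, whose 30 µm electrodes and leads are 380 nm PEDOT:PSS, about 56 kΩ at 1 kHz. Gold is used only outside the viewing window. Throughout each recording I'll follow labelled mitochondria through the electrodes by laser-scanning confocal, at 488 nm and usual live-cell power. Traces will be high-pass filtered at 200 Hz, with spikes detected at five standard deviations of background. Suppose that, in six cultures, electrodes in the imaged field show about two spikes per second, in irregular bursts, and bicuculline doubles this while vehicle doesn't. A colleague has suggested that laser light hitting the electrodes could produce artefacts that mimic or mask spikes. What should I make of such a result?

Your electrodes report any voltage change at their interface, so your colleague's mechanism is possible: absorbed light can produce thermal or photoelectric transients, and a scanning spot can make them fast enough to pass a 200 Hz filter. But those effects are most troublesome with opaque metals and semiconductors. Your gold is outside the window, and thin, highly doped PEDOT:PSS absorbs only modestly at 488 nm and generates little photovoltage. At live-cell power, I'd expect artefacts well below a threshold of roughly a few tens of microvolts.

Consider what you'd see if no neurons were firing. Laser artefacts would recur as the beam crossed each electrode, locked to the line or frame timing. They wouldn't form irregular bursts, or double with bicuculline while ignoring vehicle under the same illumination. Random noise crossings at five standard deviations would also be far too rare to give two events per second.

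Masking would require light to raise the background enough to lift your threshold above many spikes. That is unlikely with these weakly absorbing, low-impedance electrodes, and losing some small spikes under both conditions wouldn't create a drug-specific increase. A brief shutter-closed segment would let you show the noise comparison directly.

I'd read the result as real neuronal firing, increased by blocking GABA-A inhibition, as expected of cortical networks at three weeks. It supports your being able to record spikes while imaging mitochondria through these electrodes, and laser artefact isn't a credible explanation for it.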